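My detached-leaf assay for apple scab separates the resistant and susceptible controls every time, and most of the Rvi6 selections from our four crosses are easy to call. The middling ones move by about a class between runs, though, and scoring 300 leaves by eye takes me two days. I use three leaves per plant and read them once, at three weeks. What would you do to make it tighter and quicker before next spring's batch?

I'd switch to measuring sporulating area from photographs, and tighten up leaf age. A one-class shift is normal for intermediate Rvi6 reactions, and your controls suggest the assay is sound.

- Tag leaves as they unfold and take the youngest expanded ones from actively growing shoots. Leaves gain resistance quickly with age, making this the likeliest source of variation.
- Freeze one batch of conidia in aliquots for the whole season. Apply a fixed volume at your usual concentration, and check germination each run.
- Put each plant's three leaves in different boxes, and include two of your middling selections in every run to reveal drift.
- Photograph whole trays with lids off, fixed lighting, labels and a scale. Train ilastik or Fiji's Weka plugin, then check it against about 50 leaves scored by eye. Record chlorosis and necrosis separately from sporulation.
- Photograph at two weeks as well as three, since the delay in sporulation helps separate intermediates.

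Keep three leaves for the first pass, then retest only the borderline plants with six leaves across two runs and average the results. Any important ones still in doubt deserve a whole-plant glasshouse test.

Try the imaging before spring, because leaf hairs can hide sparse sporulation. If it struggles, sort the obvious leaves at a glance and save the dissecting microscope for the rest.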